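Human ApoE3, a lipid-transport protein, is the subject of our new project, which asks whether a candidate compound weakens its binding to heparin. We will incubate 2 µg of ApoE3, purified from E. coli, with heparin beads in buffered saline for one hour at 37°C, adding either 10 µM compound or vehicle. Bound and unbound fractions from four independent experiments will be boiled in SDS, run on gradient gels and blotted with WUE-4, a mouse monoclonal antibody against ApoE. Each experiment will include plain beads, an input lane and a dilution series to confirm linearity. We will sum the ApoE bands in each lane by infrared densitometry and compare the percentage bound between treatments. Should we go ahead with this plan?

WUE-4 recognises a part of ApoE near its heparin-binding region, so I first wonder whether bound heparin or compound could hide the epitope and mimic a change in binding. That could matter in a native assay. Here, boiling in SDS and electrophoresis separate the protein from noncovalent partners before it meets the antibody, so both fractions should be detected comparably.

ApoE3 also has a single cysteine and can form disulfide-linked dimers, which survive SDS unless reduced. If only the monomer were measured, a shift towards dimers could look like lost protein. Summing the ApoE bands on a gradient gel accounts for those forms, and the dilution series guards against a saturated signal flattening a real difference.

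Lipid-free ApoE tends to self-associate and stick to surfaces, particularly during a warm incubation. Precipitated protein could sediment with the beads and conceal weakened binding, but it would also appear with plain beads. Loss to the tube could lower the bound signal, but measuring both fractions against the input would reveal the missing material. True weakening should move protein from the bound fraction into the unbound one, with the total preserved.

Then there is the question of whether enough compound is present. Two micrograms of a 34 kDa protein is about 60 picomoles, or 0.12 to 0.6 µM in an illustrative volume of 100 to 500 µL. At 10 µM, the compound is in ample excess. Abundant heparin could blunt a small affinity change, but the unbound fraction remains informative when binding is high, since a fall from 95 to 85 percent bound triples its signal. Four independent comparisons are reasonable for detecting an effect of useful size.

None of these possibilities gives me grounds to change the experiment. I am fairly confident that it will show whether 10 µM compound appreciably weakens the binding of this ApoE3 preparation to heparin, so go ahead as planned.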